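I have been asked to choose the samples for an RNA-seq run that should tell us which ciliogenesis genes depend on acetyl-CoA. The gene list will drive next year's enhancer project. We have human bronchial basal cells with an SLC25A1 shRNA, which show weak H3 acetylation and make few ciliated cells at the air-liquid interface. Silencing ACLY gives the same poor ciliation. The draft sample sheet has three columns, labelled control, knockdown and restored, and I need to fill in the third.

The whole gene list depends on what I call restored. ACSS2 plus acetate would be convenient, but in airway cells short of citrate export I should expect it to reduce ciliation further, even though ACSS2 raises total acetyl-CoA. I would then discard real targets because they failed to recover. ACLY and ACSS2 probably feed different pools, which a lysate cannot distinguish.

So my third column should put back citrate, and I need a pilot before sequencing.

1. I will check SLC13A5, the plasma membrane citrate transporter. Basal cells barely express it, so I expect to introduce it. I will grow those cells with and without added citrate and confirm that intracellular citrate rises. Only the combination should help, and only partly.

2. I will re-express shRNA-resistant SLC25A1 beside transport-dead R282H at similar protein levels. Recovery with the wild type alone would implicate transport.

3. I will keep ACSS2 as a side experiment on whether the source matters, varying enzyme and acetate independently in control and knockdown cells. Separate pools are only an inference, and overexpression could be harmful in itself.

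4. I will find out how much acetate our medium contains. At around 2 mM, my unsupplemented wells may already be saturated.

5. Around day 2 after airlift, I will measure accessibility and H3K27 acetylation at the FOXJ1 promoter. At three weeks I will score ciliated area and FOXJ1 mRNA, with goblet cells to reveal any general differentiation block.

If chromatin and ciliation improve, transporter plus citrate becomes the restored sample, and transporter alone gets a fourth column. I will accept genes that move partway back, since demanding full recovery would lose real hits. I will label them as candidates for dependence on the citrate route, and none gets dropped because acetate failed to bring it back.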